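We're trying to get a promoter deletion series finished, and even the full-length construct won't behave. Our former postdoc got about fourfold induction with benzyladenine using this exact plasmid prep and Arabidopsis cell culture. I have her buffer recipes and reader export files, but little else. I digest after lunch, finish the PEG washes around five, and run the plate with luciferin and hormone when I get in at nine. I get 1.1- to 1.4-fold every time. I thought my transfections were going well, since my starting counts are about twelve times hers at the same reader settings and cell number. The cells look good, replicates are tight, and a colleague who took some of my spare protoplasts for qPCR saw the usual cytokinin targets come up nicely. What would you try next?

I'd transfect in the morning and run the plate the same day. Your high starting counts probably reflect sixteen hours of accumulated luciferase, which is made without hormone and can swamp what benzyladenine induces. Your postdoc may have used a shorter recovery, which needn't appear in a buffer recipe. The qPCR fits, since the cells' own genes still respond when the reporter is masked.

Split one full-length transfection, giving half 200 µM luciferin about six hours after the washes and half the same amount next morning. Record an hour of baseline, then add hormone or solvent to each set and read for five hours. Lower starting counts with restored induction would settle it.

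Look at her exports beforehand, too. Afternoon or evening timestamps would suggest same-day runs. A low, level start in hers and a high, falling one in yours would support this explanation.

Six hours is a starting point, so try four and eight if induction stays weak. If you must rest overnight, try adding about 0.5 mM luciferin straight after the washes to run down stored activity. You may also be delivering more plasmid than she did, so test a quarter and a tenth of your dose, topped up with carrier DNA. Check that diluted cells read proportionally lower to exclude detector saturation. Should all that fail, luciferase qPCR on DNase-treated RNA bypasses the stored enzyme. Hold the deletions until the full-length construct is back near fourfold.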